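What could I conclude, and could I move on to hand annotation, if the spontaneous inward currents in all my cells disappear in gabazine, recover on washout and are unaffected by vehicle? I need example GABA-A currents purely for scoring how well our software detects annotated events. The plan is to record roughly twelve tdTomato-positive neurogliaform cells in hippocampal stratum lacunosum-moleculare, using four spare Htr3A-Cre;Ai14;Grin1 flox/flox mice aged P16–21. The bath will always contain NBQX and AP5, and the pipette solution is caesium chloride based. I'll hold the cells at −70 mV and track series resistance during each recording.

With caesium chloride inside, chloride should reverse near 0 mV, so GABA-A currents at −70 mV will be inward and reasonably large. Glutamatergic currents would be inward too, but NBQX and AP5 are present throughout, so they neither supply the events nor change between conditions. Nicotinic or 5-HT3 currents are conceivable in these interneurons, though they would be expected to persist in gabazine, and in this outcome nothing does.

What else separates the gabazine period from baseline? It comes later, so rundown or worsening access could hide events. Recovery on washout argues strongly against that, and series resistance is being tracked. The solvent and the solution switch also differ, but the unchanged vehicle recordings account for both.

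The mice are the more conspicuous difference from a typical recording. Deleting Grin1 in the Htr3A-Cre lineage could alter how these cells mature and are wired, changing event frequency, amplitude or kinetics, and P16–21 is still a developing age. That would matter if I were describing normal inhibition in neurogliaform cells. Here, however, the comparison is between the software and a human annotator looking at the very same trace. Genotype, age and recording noise are identical on both sides, and an unusual GABA-A current is still a valid event to detect. For the same reason, an occasional tdTomato-positive cell that is not truly neurogliaform would do no harm, and wild-type littermates would add nothing to the score.

Twelve cells from four animals would be thin for a biological comparison, but should provide plenty of events across several noise levels. The score will describe performance on recordings like these, as any benchmark does. Without tetrodotoxin the events may mix action-potential-driven and miniature release, and either serves the purpose.

Given that outcome, you could conclude that the events are spontaneous GABA-A receptor-mediated postsynaptic currents, suitable as examples for testing detection. I would use the spare mice as planned and go straight on to hand annotation.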